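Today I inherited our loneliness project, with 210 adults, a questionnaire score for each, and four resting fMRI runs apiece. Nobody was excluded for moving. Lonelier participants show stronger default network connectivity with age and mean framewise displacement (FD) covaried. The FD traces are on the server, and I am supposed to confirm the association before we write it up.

Lonelier people might move differently without moving more, and mean FD cannot distinguish occasional lurches from constant fidgeting. I'll summarize each trace's size, spikiness (skewness, log maximum), frequency balance (wavelet variances) and persistence (Hurst index). After averaging across runs and standardizing, I'll extract principal components, relate them to loneliness, and covary about five.

The deciding check is whether the features still predict residual connectivity under permutation-tested partial least squares. While they do, I'll add components. If the association survives, I can call it robust to the motion features I measured.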